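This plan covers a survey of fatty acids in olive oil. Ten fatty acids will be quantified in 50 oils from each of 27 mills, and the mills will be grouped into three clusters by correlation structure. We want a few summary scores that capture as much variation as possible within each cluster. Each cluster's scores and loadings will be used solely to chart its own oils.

We will fit an ordinary PCA to each cluster. Separate fits mislead when they are used to judge which components clusters share, because exactly shared components often miss .95 congruence even after rotation. That question needs a joint model with common and specific parts. Our components will be used only within their own cluster, so no conclusion depends on matching them. We will therefore standardize within mills, choose the number of components by scree plot and interpretability, and chart each cluster from its own fit.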